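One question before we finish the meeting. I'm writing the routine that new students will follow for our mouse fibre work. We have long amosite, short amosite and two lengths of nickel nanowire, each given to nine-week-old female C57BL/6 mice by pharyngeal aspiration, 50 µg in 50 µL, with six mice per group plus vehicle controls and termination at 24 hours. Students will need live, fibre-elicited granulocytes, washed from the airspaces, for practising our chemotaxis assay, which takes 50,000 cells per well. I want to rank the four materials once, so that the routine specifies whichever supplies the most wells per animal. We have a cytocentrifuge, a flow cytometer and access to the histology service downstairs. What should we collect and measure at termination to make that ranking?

The quantity to rank is the number of live granulocytes that can be washed out of one mouse, so bronchoalveolar lavage is the natural measurement, provided the materials do not distort it.

A granulocyte responding to fibres leaves the blood, crosses the tissue and enters an airspace, and by 24 hours that influx is normally well under way. Long fibres may lodge around small airways and hold cells in adherent aggregates, so lavage could understate their total inflammatory effect. However, a cell that stays in the lung is equally unavailable to a student. Histology or tissue digestion would count cells that never supply a well. Likewise, equal masses contain different numbers of fibres, but that matters for explaining potency, whereas the routine will use this same 50 µg dose.

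Cells exposed to nickel or amosite may be damaged, which makes a viable count after washing more relevant than a raw count. Free fibres and fibre-laden cells can disturb flow cytometric scatter, but a haemocytometer and stained cytospin allow direct identification. Percentages alone would mislead if total recovery differed. Finally, recruited cells have already met chemoattractants and may respond less strongly to them. That is a risk worth a small check, though nothing stated predicts that it would change the order.

Collect lavage fluid from each mouse, including vehicle controls, using a fixed volume and number of washes. Wash the cells as the students will, count viable cells by dye exclusion, and score about 300 cells on a cytospin. Multiply the viable total by the granulocyte fraction, divide by 50,000, and rank the materials by mean wells per mouse, reporting the spread. Confidence is high that this measures the relevant yield. Before finalising the routine, run the winning material's cells once with and without chemoattractant to confirm that they migrate.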